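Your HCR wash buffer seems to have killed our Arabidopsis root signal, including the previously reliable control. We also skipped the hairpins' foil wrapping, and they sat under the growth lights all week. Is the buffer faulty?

Probably not. A week under growth lights is the much likelier cause, because it can bleach the dyes on the hairpins. That would remove signal from every sample, including your reliable control. The buffer isn't ruled out if it changed in the same run, but you can check both quickly.

First, dilute a little exposed hairpin and an equal amount of protected stock carrying the same dye, and image the drops at identical settings. A much dimmer exposed drop confirms bleaching. Bleached hairpins can't be restored, and I'd replace these even if some fluorescence remains.

To test the buffer, run your control probe on freshly fixed roots with unexposed hairpins, splitting them between the suspect wash buffer and a previous or different lot. If both work, the buffer is fine. If only the other lot works, send us the lot number and images so we can follow it up. If neither works, look at fixation, cell wall digestion, the probe stock and whether the amplifier matches the probe. Without a second lot, a good result with the current buffer and fresh hairpins is enough to clear it.

For that run, warm the probe wash buffer to 37°C, mix it well and check the incubator temperature, since overly hot washes can strip probes. Use it only after hybridization, with 5x SSCT for the washes after amplification. Heat each hairpin separately at 95°C for 90 seconds, cool for 30 minutes in the dark, and amplify overnight at room temperature at 60 nM each.

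Keep the failed roots in 5x SSCT at 4°C. If they are precious, try fresh hairpins on a few, although recovery is uncertain because bleached polymers may already occupy the probes. Spare fixed roots are the safer route. Store the replacement hairpins in small aliquots in an opaque box at -20°C, and amplify in a drawer away from the growth shelves.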